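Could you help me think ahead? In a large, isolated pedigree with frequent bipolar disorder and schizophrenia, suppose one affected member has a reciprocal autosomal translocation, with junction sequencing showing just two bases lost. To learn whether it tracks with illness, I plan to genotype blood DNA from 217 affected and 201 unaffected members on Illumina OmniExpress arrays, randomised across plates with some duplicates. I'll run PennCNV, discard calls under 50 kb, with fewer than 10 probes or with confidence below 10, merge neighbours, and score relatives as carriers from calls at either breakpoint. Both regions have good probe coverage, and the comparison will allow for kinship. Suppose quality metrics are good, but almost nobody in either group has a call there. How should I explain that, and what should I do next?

The obvious reading is that almost nobody carries the translocation, so it cannot account for much of the illness in this family. Good quality metrics and dense probe coverage would seem to support that.

But would a carrier produce a call at all? PennCNV uses probe intensity and allele ratios to find gains and losses of DNA. Your translocation moves DNA while losing only two bases, so carriers still have two copies of essentially every probed sequence and will look like noncarriers. Relaxing the 50 kb or ten-probe filters would not help. The few calls you do see are probably unrelated copy number variants or artefacts, although any large gain or loss running from a breakpoint to the telomere deserves checking as an unbalanced product.

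Since you have the junction sequence, design PCR assays across both derivative junctions, with a normal-chromosome amplicon as an internal control. Use the known carrier as your positive control, confirm a few products by Sanger sequencing, and type all 418 relatives blind to diagnosis. Then test cosegregation, allowing for kinship. If you run the arrays, their SNP genotypes can verify relationships and trace the haplotypes flanking the breakpoints.

The missing calls therefore reflect an assay that cannot see this rearrangement, and you would get the same result even if every affected relative carried it. Whether it tracks with illness remains open until you type the junctions.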